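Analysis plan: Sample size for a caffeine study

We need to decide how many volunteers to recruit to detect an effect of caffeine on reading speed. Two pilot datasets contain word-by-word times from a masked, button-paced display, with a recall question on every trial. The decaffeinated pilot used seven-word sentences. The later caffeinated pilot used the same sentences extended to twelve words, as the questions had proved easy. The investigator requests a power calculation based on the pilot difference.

Base recruitment on the smallest caffeine effect worth detecting, and give both arms the twelve-word sentences. The pilot difference is unsuitable because extending sentences can by itself reduce times on unchanged words by around 25%, despite harder recall. Crediting that to caffeine could leave the study badly underpowered. Selecting only words before the extension offers no protection, since these speed up too.

We will proceed as follows.

1. We will estimate participant, item and residual variances of log reading time from the twelve-word pilot.
2. We will specify a worthwhile effect, such as a 5% reduction, which is ln(0.95) on the log scale.
3. We will simulate randomized arms with identical sentences, trial counts, fillers and probes.
4. We will fit log(RT) ~ caffeine * trial + (1 | participant) + (1 | item), with trial standardized, and choose the smallest sample giving 90% power. We will not residualize within participants, which would remove the difference between arms.

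We will not rescue the pilot contrast by subtracting 25%, because that figure is only a rough guide from nonrandomized evidence. Measuring it here would require randomizing sentence length under one drink condition.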